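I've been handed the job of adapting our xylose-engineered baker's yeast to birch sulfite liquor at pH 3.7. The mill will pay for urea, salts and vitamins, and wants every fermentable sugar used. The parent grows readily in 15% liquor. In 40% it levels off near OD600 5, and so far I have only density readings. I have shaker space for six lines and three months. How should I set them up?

Normally I would passage everything in the mill's recipe, but that could give me tolerant yeast that leave xylose behind. Xylose comes after hexoses and acetate, so cultures that stall early are hardly selected for using it. Well-fed lines can get that far, and some later manage it on urea too.

So four lines get 10 g/L yeast extract and two get the mill's supplements. I'll begin at 15% liquor with 50 mM potassium hydrogen phthalate, adding 20 g/L xylose below 30% liquor and 10 g/L from there to 50%. Each passage restarts at OD600 0.1 or less, because crowded cells withstand inhibitors without adapting.

I'll transfer at the plateau, after confirming that xylose is gone. Mineral lines stuck low with xylose left get branched into extract. Whenever lag and density stop improving, I'll raise the liquor, toward 90%.

Finally, I'll screen isolates from all six in concentrated mill medium, ranking residual xylose and biomass above lag. The evidence is narrow and my split is a guess, so I'll compare sugar use under both regimes.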